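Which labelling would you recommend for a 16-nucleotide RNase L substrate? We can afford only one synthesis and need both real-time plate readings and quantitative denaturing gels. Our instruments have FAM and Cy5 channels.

I would order 5′ FAM and 3′ BHQ1, with RNase-free HPLC purification and a mass check. This gives low background in plates and can serve for gels too. BHQ1 can lose most of its quenching during denaturing PAGE, probably through chemical modification, leaving both intact substrate and product visible in the FAM channel.

Keep the RNA unstructured, with one UU or UA cleavage region and no other uridines if possible. Place that site slightly off centre to help distinguish the fragments, and avoid G beside FAM because it quenches.

Start with 100 nM substrate in black low-binding plates at pH 7.5, reading at about 485 nm excitation and 520 nm emission. Include controls without enzyme and without 2-5A activator, the latter to reveal contaminating RNases. A complete RNase L digest mixed with intact substrate gives a calibration curve, while RNase A provides a cheap check of the available signal range.

For gels, stop in formamide with EDTA and run 20% polyacrylamide with 7 M urea. How much quenching remains may vary with probe and gel, so run equal amounts of fully cleaved and intact substrate and divide the product intensity by the intact intensity to get f. Fraction cleaved is then P/(P + f × S), where P and S are a sample's product and intact intensities. Check once with a known half-digested mixture. Do not use the plate's quenching factor, which can greatly underestimate cleavage. If your intact band is too faint, quantify against product standards.

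The alternative is 5′ FAM with 3′ Cy5 as a FRET acceptor. Exciting Cy5 directly gives band ratios that should need little correction, provided you track with Orange G, since the usual blue dyes fluoresce in that channel. The tradeoff is a modest plate signal, since transfer across 16 nucleotides is incomplete, unless you pay to move one dye internally, about 8 to 10 nucleotides from the other and across the cleavage site. With one synthesis serving both purposes, FAM with BHQ1 is the better fit.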